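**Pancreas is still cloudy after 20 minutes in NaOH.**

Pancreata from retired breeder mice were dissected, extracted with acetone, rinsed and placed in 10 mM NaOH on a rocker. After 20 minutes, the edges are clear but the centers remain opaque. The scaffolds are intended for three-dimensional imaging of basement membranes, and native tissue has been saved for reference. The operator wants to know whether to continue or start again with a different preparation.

Continue the extraction. Cloudy centers usually contain cell material that has yet to dissolve, and thick tissue takes longer to clear.

Starting again would make sense with embryonic or newborn pancreas. At those ages, the matrix can collapse even in brief, dilute alkali, so fresh tissue is first crosslinked for 5 minutes in 5 mM EDC, a water-soluble carbodiimide. Retired breeders are adults, and their mature matrix does not have that developmental weakness. The ordinary procedure applies.

1. Replace the NaOH with fresh 10 mM solution, using enough for the tissue to move freely. Keep it rocking so that every surface is exposed.
2. Inspect the centers regularly and stop as soon as they are completely transparent. Use appearance as the endpoint, since needless time in alkali damages matrix. Record the time for future batches.
3. Rinse thoroughly in ultrapure water, because leftover alkali would impair the enzyme used next.
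4. Digest with DNase I at 37°C with agitation, using your usual amount and time for adult tissue. Rinse thoroughly again.
5. Wash for three days in PBS with penicillin and streptomycin. If any scaffolds will receive cells, equilibrate them in medium for 4 hours.
6. Section through the thickest region and confirm the loss of nuclei, cytoplasm and a membrane protein such as E-cadherin.
7. Stain sections and whole mounts for laminin and collagen IV. Compare them with the native reference, looking for continuous outlines around open acini and ducts.

If cell material persists in the centers, trim away more fat and use smaller pieces next time. If only DNA remains, extend the DNase digestion. Weak staining for sulfated glycosaminoglycans is expected after alkali treatment and does not by itself mean that the batch is unsuitable for basement membrane imaging.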